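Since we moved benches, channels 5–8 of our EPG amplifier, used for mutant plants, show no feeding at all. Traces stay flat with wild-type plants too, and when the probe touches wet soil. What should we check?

My best bet is a connection shared by channels 5–8 that was missed or loosened in the move. Touching wet soil should give a large jump in voltage, so the fault is in the recording circuit, and those flat traces tell you nothing about feeding on the mutants.

Check the plant electrodes first, especially if those four share a lead or connector. Each should run from its plant voltage socket into moist soil in the matching pot. Next comes the path to the computer: a half-seated cable, leads in the wrong digitiser inputs, or software that has reverted to four channels. Third is lost power to those probes, particularly if they use a separate unit or supply. Switch off, reseat everything using channels 1–4 as your guide, and check that the gain and plant voltage knobs weren't knocked down.

To locate the fault quickly, set a small plant voltage at low gain and touch probe 5 directly to its own plant electrode. A jump means the electronics work and the soil contact is poor, so clean the electrode and push it deeper. If nothing happens, touch probe 5 to channel 1's plant electrode. A response now points to the plant voltage lead or supply for channel 5, so check its continuity and replace any broken lead.

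If it is still flat, swap probes 1 and 5 with the power off. A fault that follows the probe is in the probe or its cable. Otherwise, if the outputs are accessible, feed channel 1 into digitiser input 5. A flat trace implicates the digitiser or software, while a good one points to the amplifier, which probably needs the manufacturer's attention.

Meanwhile, you can record on channels 1–4. Once all eight work, spread both genotypes across them and rotate between runs, so a channel fault can't pass for resistance. A soil touch on every channel before each run will catch any recurrence.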